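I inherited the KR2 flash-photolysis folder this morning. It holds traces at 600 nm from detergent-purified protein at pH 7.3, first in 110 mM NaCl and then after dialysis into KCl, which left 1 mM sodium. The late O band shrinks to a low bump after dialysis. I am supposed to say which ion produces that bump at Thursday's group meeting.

Leftover sodium is tempting, but dialysis also introduced potassium, which KR2 pumps weakly. At this pH, 1 mM sodium alone should give hardly any O. I need a potassium-free sample with that same sodium, using non-transported N-methyl-D-glucamine at equal pH and ionic strength. Whatever KCl adds above it, I'll assign to potassium. If the bump disappears, I can't claim proton pumping, because O amplitude can shift without transport changing. Findings differ between labs, so I'll check our preparation by titrating potassium at constant sodium.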